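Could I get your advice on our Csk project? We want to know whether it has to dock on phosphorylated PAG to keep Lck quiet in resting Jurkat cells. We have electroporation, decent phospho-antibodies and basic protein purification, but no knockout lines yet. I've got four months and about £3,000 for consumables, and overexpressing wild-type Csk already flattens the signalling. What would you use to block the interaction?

I would knock out PAG1 by electroporating Cas9 ribonucleoprotein, then restore either wild-type PAG or Y317F, which lacks the human Csk docking site. This leaves Csk at endogenous levels. A Csk SH2 mutant would lose other partners and possibly catalytic activity, since a pocket substitution may disturb the kinase-activating surface even in a folded domain. Overexpression could also mask any need for docking.

Try two or three guides separately alongside a non-targeting control, blot after a week, and keep pools with at least 85% loss. Add guide-resistant PAG, tagged at the C terminus to preserve membrane targeting, and select for near-endogenous expression. Allow roughly £2,000 and ten weeks.

Confirm that Y317F loses Csk by co-immunoprecipitation, using octyl glucoside to solubilise PAG. Then measure Lck pY505 and pY394, phospho-zeta and phospho-ZAP70 at rest and across an anti-CD3 titration. Lyse resting cells straight into hot SDS buffer, since chilling and handling alter basal signalling.

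If knockout raises signalling and only wild type restores it, docking is required. Little change is quite plausible because other adaptors can recruit Csk. In that case, partially deplete Csk to confirm that your assay detects Lck release.

If editing fails, use PAG siRNA with the same rescues. An electroporated PAG phosphopeptide is faster, but only supporting evidence, as it is rapidly dephosphorylated, competes with other adaptors and can itself activate Csk.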